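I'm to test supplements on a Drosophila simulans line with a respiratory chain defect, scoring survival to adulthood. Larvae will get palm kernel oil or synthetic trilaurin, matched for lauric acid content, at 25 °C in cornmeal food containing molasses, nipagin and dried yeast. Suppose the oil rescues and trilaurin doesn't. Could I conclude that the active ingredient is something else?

Underdosing is the obvious objection, but both diets supply the same amount of lauric acid. I'm less comfortable assuming that whatever the groups share drops out of the comparison. A background ingredient that strains an already weak system may be bearable alongside one treatment and too much alongside another that is slightly harmful itself.

In my recipe that would be nipagin, which can harm mitochondria. If the synthetic fat carries a small cost of its own, the two burdens might cancel its benefit, and I'd cross off the right molecule. That explanation is untested, and the evidence for masking comes from one peroxisome-deficient fly mutant, so in my line it's only a suspicion.

Still, nipagin can hide a purified supplement's benefit while the natural source rescues on identical food, so I couldn't draw that conclusion yet. I'll cook food with and without it, and test no supplement, trilaurin and oil on each, in mutants and healthy flies, at unchanged doses. I'll start with five vials of 25 first-instar larvae per condition and log any mould. If trilaurin beats the unsupplemented control on nipagin-free food, I'll report it as sufficient under those conditions.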